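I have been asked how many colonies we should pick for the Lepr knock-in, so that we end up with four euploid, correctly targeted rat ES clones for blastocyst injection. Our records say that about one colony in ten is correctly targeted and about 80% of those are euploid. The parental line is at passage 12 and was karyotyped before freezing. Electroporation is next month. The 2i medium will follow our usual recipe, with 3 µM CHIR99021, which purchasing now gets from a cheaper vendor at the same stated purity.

My first answer is 4/(0.1 × 0.8) = 50 colonies, plus spares. But that 80% belongs to cells grown in the old vendor's CHIR99021. Another source can double aneuploidy or worse within about three passages while the cells grow normally, and targeting takes longer than that. If euploid yield halved, I would need 100 colonies. Nobody knows how often vendors differ, so I need a fresh measurement before I give a number.

First I will keep the working stock frozen and reserve some old inhibitor, reordering it if we have run out. I will split one karyotyped vial between two media that differ only in CHIR99021 source, and repeat with a second thaw if we can spare it. Both arms get at least three passages of about 48 hours each.

Then I will have G-banded metaphases scored blind, noting which chromosomes are lost or gained. Twenty per arm would show only a gross effect. I will ask for about 55, which gives 80% power for a 25-point drop.

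With p as the euploid fraction and n as the metaphases scored, the drop and its approximate 95% interval are p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

We should agree beforehand on the largest tolerable drop. We switch only if the interval excludes anything worse and the new arm meets our injection threshold. An unclear answer means scoring more cells. A failure means going back to the old vendor and unexposed cells.

My estimate will then be 4/(0.1 × p), using the fresh euploid fraction for whichever medium we adopt. That is only an average, and it assumes clones follow the bulk culture, so I will add spares. I will log supplier and lot with each karyotype and have the chosen clones karyotyped again before injection.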